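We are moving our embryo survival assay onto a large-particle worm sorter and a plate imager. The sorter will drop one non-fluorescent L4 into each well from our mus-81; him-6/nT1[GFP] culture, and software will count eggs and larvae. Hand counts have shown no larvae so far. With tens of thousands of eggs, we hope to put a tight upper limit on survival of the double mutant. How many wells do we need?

No number of wells will give that limit from this culture. Every sorted animal had an nT1 mother, and that ancestry can depress viability after the balancer is gone. Automation would only narrow the interval around a biased value. Expect this genotype to hatch at about 15–20% when it comes through hT2.

Spend the capacity on a second stock. After four or more outcrosses, build mus-81/hT2[GFP]; him-6 and freeze it early. Start each run from picked green mothers and sort their non-green L4 offspring. This matters because unbalanced doubles can breed in bulk culture, and the sorter cannot distinguish their more variable descendants from first-generation animals.

Calculate larvae divided by eggs for each stock separately. Include both single mutants, whose multiplied viabilities give the independence expectation of roughly 36%.

The effect is unexplained and rests on little direct comparison, so verify it by propagating and genotyping an unbalanced line and by testing a second allele. If the stocks disagree, publish both values and favor the one those checks support.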